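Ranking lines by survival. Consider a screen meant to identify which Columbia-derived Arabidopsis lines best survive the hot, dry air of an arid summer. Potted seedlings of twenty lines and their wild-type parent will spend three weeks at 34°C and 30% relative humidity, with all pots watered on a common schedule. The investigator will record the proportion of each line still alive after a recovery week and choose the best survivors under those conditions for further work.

Survival counts of this kind arise from heat and water loss acting together. Each seedling must tolerate warm tissues while its leaves and its pot lose water to the air, and the final score reflects the whole challenge.

That mixture causes trouble when the goal is to find a temperature limit. Potted Columbia is thought, from anecdote only, to need around 80% relative humidity or more for weeks of growth above about 32°C, so failure in drier air does not by itself show that the temperature was intolerable. This screen, however, asks which lines survive hot, dry air. A death caused by dryness is a valid result, and humidifying would remove part of the treatment.

The ordinary screening procedure is therefore appropriate.

1. Raise all lines together to the same age, with equal pot sizes and equal amounts of mix. Include several pots of each line and of the parent.
2. Keep a companion set under normal growing conditions, so that lines that survive poorly anywhere can be recognized.
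3. Count the living seedlings, then distribute the test pots among randomized blocks in the chamber.
4. Hold 34°C and 30% humidity for three weeks, confirming both with a logger at plant height. Apply the same watering schedule throughout.
5. Return the pots to normal conditions for one week. Score survival by a rule fixed beforehand, such as the presence of a green shoot apex producing new leaves.
6. Divide survivors by starting seedlings for each pot, and compare each line with the parent, treating pots as the replicates.
7. Repeat the screen with the leading lines to confirm their ranking.

Describe the outcome as survival at 34°C and 30% humidity under the stated watering schedule. Keep the air dry as planned, and select the lines that consistently survive best.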